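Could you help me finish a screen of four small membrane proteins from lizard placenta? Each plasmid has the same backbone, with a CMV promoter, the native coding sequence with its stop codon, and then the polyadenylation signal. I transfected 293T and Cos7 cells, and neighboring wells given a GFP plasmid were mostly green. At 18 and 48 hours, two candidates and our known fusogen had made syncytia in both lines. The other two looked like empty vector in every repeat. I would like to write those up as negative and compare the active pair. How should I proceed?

You can report the two negatives as planned. A negative needs retesting in a new vector when the coding sequence sits upstream of IRES-GFP or carries a tag, because either arrangement can conceal weak fusion even in well-transfected cells. Your sequences end at their own stop codons and are followed only by the polyadenylation signal. They are already untagged and expressed alone, so there is nothing to reclone.

1. Document the controls for each line. Your GFP wells show that transfection worked, the known fusogen shows that the cells can fuse, and empty vector gives the background of multinucleated cells.
2. Stain nuclei and F-actin at both time points, if you have not already done so. Look for several nuclei within one continuous cell boundary, and apply the same criterion to every well.
3. Record how often syncytia occur. For each active construct, measure at least 30 syncytia across four wells, taking each diameter as the mean of two measurements.
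4. Compare the two active candidates and the known fusogen with a Kruskal-Wallis test followed by Dunn's tests. Keep each comparison within one cell line and time point, and grade activity on both frequency and size.
5. Describe the other pair as giving no detectable fusion in 293T or Cos7 cells at 18 or 48 hours. State those conditions, since a protein may behave differently elsewhere.
6. To learn why they were negative, examine expression and delivery to the cell surface. Tagged copies can help, although a tag may alter a protein's abundance or location. Run each beside its unmodified counterpart at matched times, and confirm with an antibody to the native protein if one exists.

The last step may explain the negatives, but your present plasmids already support the activity calls.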